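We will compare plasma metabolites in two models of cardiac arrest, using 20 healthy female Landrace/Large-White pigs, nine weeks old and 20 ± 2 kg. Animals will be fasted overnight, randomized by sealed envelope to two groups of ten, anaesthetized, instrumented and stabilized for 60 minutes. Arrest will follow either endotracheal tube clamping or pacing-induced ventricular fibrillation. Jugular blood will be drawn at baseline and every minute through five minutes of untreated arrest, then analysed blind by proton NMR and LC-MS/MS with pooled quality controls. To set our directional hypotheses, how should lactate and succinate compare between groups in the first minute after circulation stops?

We expect both lactate and succinate to be higher after asphyxia than after ventricular fibrillation in the first minute of arrest. After clamping, the heart keeps pumping for several minutes while oxygen runs out. Tissues produce lactate, succinate accumulates as its oxidation stalls, and the continuing circulation carries both into jugular blood. Fibrillation stops flow abruptly in a well-oxygenated animal, so one minute allows little accumulation and little transport to the sampling site. Values in that group should remain near baseline.

With ten pigs per group, chance differences after allocation and preparation could conceivably be mistaken for an effect of the arrest model. They would have to rival the effect of several minutes of asphyxia, which should raise these metabolites roughly severalfold. That is unlikely in randomized animals of the same sex, age and weight that share their fasting, anaesthesia and hour of stabilization. Each pig also provides a baseline sample, so any starting imbalance will be visible and accounted for by analysing first-minute values adjusted for baseline.

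The directional hypothesis therefore holds: lactate and succinate will both be higher in the asphyxial group, reflecting the hypoxic period that precedes loss of circulation.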